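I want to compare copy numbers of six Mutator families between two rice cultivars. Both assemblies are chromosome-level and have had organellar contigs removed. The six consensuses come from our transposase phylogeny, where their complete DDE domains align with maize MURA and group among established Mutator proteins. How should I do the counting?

A library search gives every hit its consensus's label, so a whole total can rest on a single naming decision. This goes wrong when the name has no protein evidence behind it. Repbase's zebrafish Mutator entries lack that evidence, and their thousands of hits justify only "none confirmed".

Your phylogeny, however, already ties each family's catalytic domain to Mutator, and families with verified transposases can be counted directly. Give RepeatMasker the six consensuses as a custom library, using identical settings for both cultivars. Merge fragments belonging to the same insertion, then report the totals for each family under its existing name.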